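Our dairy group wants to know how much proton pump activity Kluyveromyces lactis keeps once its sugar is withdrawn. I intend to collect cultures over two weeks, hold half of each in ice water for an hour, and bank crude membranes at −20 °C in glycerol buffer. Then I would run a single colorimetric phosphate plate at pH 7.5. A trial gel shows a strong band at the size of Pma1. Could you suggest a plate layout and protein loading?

Most people would thaw the whole collection and call whatever vanadate inhibits Pma1. That can give a convincing number with no measurable pump behind it. In crude Saccharomyces membranes, expect starvation to cost about four fifths of the activity and freezer storage about half, even with glycerol. After both, the vanadate response can come entirely from oligomycin-sensitive ATPases. Your band cannot tell you whether the protein works.

1. Change the schedule first, because it matters most. Assay each pair of preparations on the day you make it. Harvest the fed half without the water hold, and use it as your positive control. Reserve separate portions for gels and protein determination.

2. Give each preparation replicate wells containing no inhibitor, 400 µM vanadate or 40 µM oligomycin. Keep all three even if your buffer contains azide, nitrate and molybdate.

3. Start with 10 µg protein for 60 minutes at 30 °C. Phosphate in nmol equals specific activity × mg protein × minutes, so a pump working at 20 nmol/min/mg would release 12 nmol. Make standards from 0 to 100 nmol, with several below 10.

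4. Calculate Pma1 as (uninhibited rate − vanadate rate) − (uninhibited rate − oligomycin rate). This fails if your strain has an oligomycin-resistant transporter contributing to the signal.

5. Compare that difference with the spread among replicates. If it lies inside the spread, report it as undetectable. Extending the incubation builds up background as well.

6. Before banking any samples, assay one preparation both fresh and after your intended storage.

The sizes of these losses come from a narrow range of baker's yeast conditions, and neither they nor the inhibitor responses can be assumed for K. lactis. Storage at −80 °C, further purification or an assay nearer pH 6 may give you more signal, so include the options you can use in that pilot.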